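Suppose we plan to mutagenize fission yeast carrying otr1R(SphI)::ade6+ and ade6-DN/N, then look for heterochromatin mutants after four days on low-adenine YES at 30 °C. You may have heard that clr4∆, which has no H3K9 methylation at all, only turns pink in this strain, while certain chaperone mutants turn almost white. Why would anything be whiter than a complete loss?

Why those mutants are whiter is unknown. They keep subtelomeric heterochromatin, so their whiteness cannot mean more complete loss. We do know that the endogenous allele matters: clr4∆ is pink with ade6-DN/N, but faint pink to nearly white with ade6-m210. Taking only whites in our strain would therefore discard the classic mutants.

Labs differ in what they see, so first plate clr4∆ with your own allele beside the parent and a native ade6+ strain. Then pick colonies matching clr4∆, store whiter ones separately, and confirm desilencing by reporter RT-qPCR.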